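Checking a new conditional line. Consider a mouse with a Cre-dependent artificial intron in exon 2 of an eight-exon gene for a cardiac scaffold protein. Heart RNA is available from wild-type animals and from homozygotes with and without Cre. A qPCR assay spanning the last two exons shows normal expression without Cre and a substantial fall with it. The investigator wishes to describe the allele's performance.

Calling the unrecombined allele harmless would mistake total RNA for intact RNA. The intron's donor may splice directly onto exon 3, omitting the remainder of exon 2. Where this happens, it affects some messages before Cre and virtually all afterwards, and the terminal assay still counts them. Alleles vary and the prevalence is unknown, so test each line. Quantify the junction between that remainder and exon 3 as 100 × 2^(−ΔΔCt) percent of wild type. A value below the terminal assay's suggests skipping. When designing alleles, position the intron so that losing the remainder causes a frameshift.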